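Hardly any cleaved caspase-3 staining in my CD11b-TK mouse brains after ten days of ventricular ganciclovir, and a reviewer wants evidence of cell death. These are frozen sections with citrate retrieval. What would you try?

I would look earlier, because by day ten most of the susceptible microglia have probably died and been cleared. Cleaved caspase-3 is detectable for only hours in each cell, so even extensive ablation can leave very little staining. Collect a few mice at about days three, five and seven, aiming for the period when Iba1 counts are falling fastest. Include vehicle transgenics and ganciclovir-treated wild types.

Before using more animals, run a positive control fixed and processed the same way, such as thymus or early postnatal brain. If that stains well, timing is the likely explanation. If it fails, compare no retrieval with gentler citrate treatment, around 80°C for 20 to 30 minutes, since boiling can damage frozen sections. Use 0.3% Triton and incubate the primary overnight at 4°C, starting near 1:200 to 1:400, and try a fresh antibody if necessary.

I would also run TUNEL on the sections you already have, with a DNase-treated positive and a no-enzyme negative. It can detect death that does not involve caspase-3, which is the other possibility here. Combine it with Iba1 and DAPI, and count pyknotic or fragmented nuclei. Look particularly at the edge of the depleted region, where cells may still be dying. Use confocal stacks, because microglia engulf other dying cells, and a TUNEL-positive body inside one need not be its own nucleus. PU.1 helps identify microglial nuclei, although markers fade as cells die.

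For the reviewer, the strongest package is an early rise in TUNEL or caspase-3 labelling followed by falling microglial counts. If you cannot run another cohort, show loss with several markers, such as Iba1, PU.1 and P2RY12, ideally with flow cytometry if tissue becomes available. That argues against simple marker downregulation. Describe the result as depletion, and claim apoptosis only if you capture it directly.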